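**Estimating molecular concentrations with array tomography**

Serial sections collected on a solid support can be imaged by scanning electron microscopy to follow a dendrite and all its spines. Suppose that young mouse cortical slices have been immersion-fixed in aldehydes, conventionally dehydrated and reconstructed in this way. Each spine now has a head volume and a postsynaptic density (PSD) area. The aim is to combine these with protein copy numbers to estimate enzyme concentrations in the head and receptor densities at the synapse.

Dividing copy numbers by the reconstructed dimensions assumes that both structures survived processing at their original size. Yet heads can lose close to half their volume while PSDs remain unchanged, possibly because a protein scaffold resists shrinkage better than cytoplasm. Enzyme concentrations then come out about 1.8 times too high. Expanding the whole reconstruction repairs that error but makes receptor densities about a third too low. Each structure therefore requires its own factor.

Begin by sharing tissue from the same animals between the chemical protocol and high-pressure freezing followed by freeze-substitution. Freeze within minutes of dissection, and keep the cortical layer, resin and cutting orientation alike.

Next, choose about 300 random profiles from each preparation. Single sections suffice for this purpose. Recognize a head by its PSD, an adjoining vesicle-filled bouton and its lack of mitochondria. Measure its cross-sectional area and the curved length of its PSD.

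Then find the number k that, when multiplied into the fixed head areas, gives the smallest χ² between the two distributions. If shrinkage is equal in all directions, head diameters scale by √k, head areas by k and head volumes by k^1.5. Assess PSD lengths on their own. Where calibration is not yet available, similarly prepared slices can take provisional head factors of 1.22, 1.49 and 1.81, respectively, with PSDs left as measured. A head of 0.050 µm³ thus becomes about 0.09 µm³. Never extend the head factor to necks.

Finally, confirm that the adjusted distribution follows the frozen one from the smallest heads to the largest, since otherwise one multiplier will not do. Compare animals, and calculate concentrations both ways. These checks matter because laboratories have reached differing conclusions, and perfusion-fixed adult cortex may need no head correction. Even the frozen reference is approximate, as cutting slices can make tissue swell.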